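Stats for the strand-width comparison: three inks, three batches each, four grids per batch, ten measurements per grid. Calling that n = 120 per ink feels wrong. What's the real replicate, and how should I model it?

The batch is your replicate, so n = 3 per ink, provided each batch was prepared independently. Grids and measurements are subsamples, which sharpen each batch's estimate without adding independent tests of the formulation.

1. Average the ten measurements per grid, then the four grids per batch, leaving nine values.
2. Run a one-way ANOVA on those, which has 2 and 6 degrees of freedom, followed by Tukey's comparisons. If the spread grows with width, analyse log widths.
3. Report the differences in micrometres with 95% confidence intervals. With three batches, a non-significant result doesn't show that the inks are equivalent.
4. Plot the nine batch means prominently, with grid means faintly behind. The legend can read "n = 3 independent batches per ink, four grids per batch, ten measurements per grid."

For balanced data, this normally gives the same test as a nested mixed model. The model is worth using if grids are missing or you want to know where the variation arises. In R, with lmerTest loaded, use lmer(width ~ ink + (1 | batch/grid)), giving all nine batches unique labels. Use Kenward-Roger degrees of freedom and emmeans for the comparisons. If batch variance comes out as zero, which is common with so few, keep the batch means analysis rather than pooling measurements.

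Two details could change this. If you printed one batch of each ink on each of three days, add day as a blocking factor. If the batches were really aliquots of one mix, you have only one preparation per ink and need more to generalise.

It's also worth calculating the coefficient of variation within each grid and analysing its batch averages the same way, since an ink can hit the right mean width while printing lumpy strands. Should you need more power, make more batches: six batches of two grids will tell you more for the same amount of printing.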